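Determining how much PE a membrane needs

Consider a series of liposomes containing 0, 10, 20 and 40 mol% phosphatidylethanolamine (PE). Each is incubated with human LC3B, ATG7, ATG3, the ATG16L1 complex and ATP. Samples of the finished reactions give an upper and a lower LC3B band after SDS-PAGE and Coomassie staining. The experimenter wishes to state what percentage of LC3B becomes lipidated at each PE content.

The lower band arises from two successive chemical events. ATG7 first AMPylates LC3B, giving a soluble intermediate, and LC3B is later passed through ATG3 to PE. Both the intermediate and the final conjugate can migrate at the lower position. Counting that whole band therefore inflates the yield and can make even PE-free membranes seem productive.

Only the conjugate is anchored to liposomes, so sedimentation separates them.

1. Using precleared proteins, prepare the series with controls omitting ATG3, liposomes or ATP. The ATG3 omission is the most informative because AMPylation continues, while ATP omission stops both events.
2. Centrifuge the detergent-free reactions at approximately 180,000 × g for 30 minutes, verifying that every composition pellets well.
3. Collect each supernatant completely, adjust it and its pellet to identical volumes, and load them equally.
4. Compute percent lipidation as 100 × lower pellet band / total LC3B in pellet and supernatant.

No general size is established for the overestimate. Gauge it from the lower supernatant band's share of total LC3B. If that is negligible throughout the series, unfractionated samples suffice.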